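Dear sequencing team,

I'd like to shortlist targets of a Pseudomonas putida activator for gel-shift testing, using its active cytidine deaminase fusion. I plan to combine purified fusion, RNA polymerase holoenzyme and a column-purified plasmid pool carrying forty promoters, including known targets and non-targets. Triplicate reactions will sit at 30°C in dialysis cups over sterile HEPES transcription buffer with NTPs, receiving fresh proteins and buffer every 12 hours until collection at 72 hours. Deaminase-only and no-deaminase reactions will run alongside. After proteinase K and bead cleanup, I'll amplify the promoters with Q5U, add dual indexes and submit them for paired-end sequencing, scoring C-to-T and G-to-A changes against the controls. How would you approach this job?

The signal here begins as uracil formed near a bound activator, and it has to survive until amplification. In cells, uracil excision and repair could erase it, but this purified mixture should contain little glycosylase. Proteinase K ends the reaction before PCR exposes single strands, and Q5U copies through uracil where an ordinary proofreading polymerase could stall. Scoring both C-to-T and G-to-A captures edits on either strand.

Three days at 30°C raises the possibility of exhausted reagents or microbial growth. However, proteins and sterile buffer are renewed every 12 hours, and dialysis retains the plasmids while supplying NTPs and removing small by-products. Trace nuclease could nick the templates, but a nick elsewhere in a plasmid would not prevent promoter amplification, and nothing stated suggests contaminated preparations.

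RNA will also remain in the cups, and it can inhibit some deaminases or tie up polymerase. This could slow editing late in the incubation. Earlier edits would persist, however, and fresh protein provides repeated opportunities for more. The known targets will show directly whether enough signal accumulated, so this possibility does not justify redesigning the reaction.

False positives could arise because strong promoters expose more single-stranded DNA or contain more favourable cytosines. The deaminase-only reactions experience those same sequence preferences and basal transcription, while the no-deaminase reactions capture spontaneous damage and sequencing errors. Extra editing caused by activated transcription would still point towards a useful candidate. Known non-targets will reveal indiscriminate editing or saturation, and the gel shifts will test binding itself.

The job should go ahead as planned. Weak or cytosine-poor targets remain at some risk of being missed, but there is reasonable confidence that these controls will support a useful shortlist.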